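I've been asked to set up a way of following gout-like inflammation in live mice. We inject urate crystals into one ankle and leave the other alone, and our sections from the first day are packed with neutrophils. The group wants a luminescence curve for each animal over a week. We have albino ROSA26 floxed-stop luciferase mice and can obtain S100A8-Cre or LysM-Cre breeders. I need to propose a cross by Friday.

My instinct is S100A8-Cre, for its neutrophil specificity. But the camera will see the skin over the joint too, and skin in that line can glow before any inflammation. In neutrophil-rich uveitis, it can fail to distinguish the two eyes of a living mouse, whereas LysM-Cre separates them. Masking is only a suspected cause, and the thin evidence from eyes may not carry over to ankles.

So LysM-Cre is my first candidate, and contrast in intact animals will decide. I'll pilot both crosses before breeding a cohort.

I'll take baseline images, use one luciferin batch, wait ten minutes after injection, and average three or four exposures. Because the whole mouse can brighten between sessions, fold change from baseline could mislead me. For each session I'll calculate D = (injected ankle flux − opposite ankle flux) / head fur flux.

I'll accept a line only if D exceeds baseline and sham values and follows flow cytometry over time. If that line is LysM, I'll also need flow for the neutrophil share, since it labels myeloid cells broadly.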